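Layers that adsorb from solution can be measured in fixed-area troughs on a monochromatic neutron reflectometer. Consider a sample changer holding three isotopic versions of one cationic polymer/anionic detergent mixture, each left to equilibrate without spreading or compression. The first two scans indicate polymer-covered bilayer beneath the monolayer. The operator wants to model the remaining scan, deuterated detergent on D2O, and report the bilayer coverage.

Treat equal coverage in the three troughs as a hypothesis. Adsorbed layers, like spread films, can show coverage that depends on isotopic composition, and two matching scans do not settle the third. Substantial coverage may become undetectable, although the mechanism is unproven and the outcome for a new mixture cannot be predicted.

Calculate curves for each trough, beginning with the monolayer and its bound polymer alone and continuing past the indicated coverage. Add or remove the underlying polymer along with the bilayer. Deuterated detergent scarcely differs from D2O, so that polymer supplies most of the extended structure's signal in the remaining scan.

In refinement, constrain chains, headgroups and bound polymer to be identical throughout, with chains and headgroups equimolar. Link the thicknesses of the lower layers, but assign each trough its own volume fractions, which may be zero. Try this before adjusting the common polymer layer to rescue one scan. Quote separate coverages only if they fit clearly better than a single value. Describe zero as no extended structures resolved, and follow up with fresh samples and ellipsometry on all three solutions.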